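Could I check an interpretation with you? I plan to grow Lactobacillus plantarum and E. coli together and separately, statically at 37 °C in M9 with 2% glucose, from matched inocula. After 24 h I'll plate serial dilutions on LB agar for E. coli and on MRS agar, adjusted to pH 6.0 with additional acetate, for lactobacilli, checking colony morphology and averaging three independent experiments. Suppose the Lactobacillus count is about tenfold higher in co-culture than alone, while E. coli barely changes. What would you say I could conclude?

Following the lactobacilli from flask to colony, the first issue is what happens during incubation. L. plantarum needs amino acids and vitamins that M9 lacks, so alone it will grow little and may decline. A tenfold advantage could therefore reflect growth on material released by E. coli, better survival, or both. Each is a real benefit, and comparison with the inoculum count will help distinguish them.

Next, cells can be left behind in sediment or travel through the dilutions as clumps. Static cultures need thorough resuspension, but a tenfold artefact would require about 90% of the monoculture's colony-forming units to be selectively missed. That is unlikely with ordinary vortexing, and clumping with E. coli would tend to lower the co-culture count.

Finally, the selective agar might prevent some lactobacilli from forming colonies. However, MRS already contains acetate, and pH 6.0 is comfortable for this acid-tolerant species. Any loss shared by both cultures cancels in the ratio. Starved cells might recover somewhat less well, but they would have to plate ten times less efficiently to explain your result, which is implausible on such a mild, rich medium. Your morphology check, backed by plating the E. coli monoculture on the same agar, covers breakthrough colonies.

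You could conclude that E. coli increases viable L. plantarum numbers about tenfold relative to monoculture under these conditions, with little effect on its own count, which is consistent with commensalism. Cross-feeding is the likeliest explanation, although these counts do not establish the mechanism. Call it growth promotion if the co-culture count also exceeds the inoculum.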